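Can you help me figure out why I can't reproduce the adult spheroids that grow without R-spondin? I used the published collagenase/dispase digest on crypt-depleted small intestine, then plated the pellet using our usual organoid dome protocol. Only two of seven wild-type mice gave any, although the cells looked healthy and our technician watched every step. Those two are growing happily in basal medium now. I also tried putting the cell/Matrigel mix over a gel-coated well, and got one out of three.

Most likely it's the plating. These cells start more reliably if they attach on top of set gel first, possibly because spreading activates them. Your coated wells still had them suspended in gel.

1. Set 150 to 200 µL Matrigel per well (24-well plate).
2. Add the washed cells in 250 µL liquid ENR medium for one hour at 37°C.
3. Gently remove the liquid, cover with 100 to 150 µL Matrigel and let it set.
4. Add 500 µL ENR with 10 µM Y-27632, switching to basal medium after 48 hours.

Expect cysts around day six, then passage into ordinary domes. Confirm the benefit by splitting a few digests between both formats, waiting two weeks before scoring negatives.

If mice still fail, check attachment, then founder losses: use more tissue, coat plastics with BSA, spin at 300 to 500 g, and plate several densities. Enzyme lots vary, so try two digestion times and plate what the strainer catches. Freeze your two lines now, and if yields stay low, ask the authors for their bench protocol.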